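A proline puts a kink in a protein helix. Structural biologists use this to stop the herpes protein gB from collapsing into its spent shape, but they obtain an open intermediate instead of the closed starting form. The closed form has the same straight helix as the spent one, so the proline probably penalises both.

Plant researchers meet a related surprise with the bacterial enzyme ThsA. Mutations intended to deafen its sensor can switch it on in leaves, possibly because the sensor doubles as a brake. In each case, a part altered for one reason appears to have another job.

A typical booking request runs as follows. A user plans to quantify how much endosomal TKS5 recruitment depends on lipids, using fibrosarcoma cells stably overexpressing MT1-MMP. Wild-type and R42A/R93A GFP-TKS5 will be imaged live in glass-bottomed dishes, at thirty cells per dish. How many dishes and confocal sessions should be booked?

Before counting dishes, we ask whether the altered part does double duty, because replication cannot separate two defects that always travel together. These arginines, like the helix and the sensor, are chosen with one function in mind, but the pair also supports association with MT1-MMP. Unlike a dying leaf, the result would raise no alarm. The mutant would be diffuse, as expected, and lipids would wrongly seem indispensable.

R42A alone eliminates detectable lipid binding, retains MT1-MMP association and only slightly reduces recruitment. R93A retains most lipid binding but loses association and recruitment. We therefore suggest three sessions with independent transfections, each with four dishes: wild type, both single mutants and the double. Measure intensity within segmented endosomes at comparable expression, and schedule lipid strips and MT1-MMP co-immunoprecipitations before your first session.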